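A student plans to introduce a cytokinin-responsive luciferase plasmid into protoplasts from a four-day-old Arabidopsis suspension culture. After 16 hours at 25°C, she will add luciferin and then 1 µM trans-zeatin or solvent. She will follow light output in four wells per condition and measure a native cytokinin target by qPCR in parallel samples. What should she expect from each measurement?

Notice that an inducible system spends a long time waiting for its signal. "Off" usually means low activity, and low activity sustained for hours can have a large effect. Calcium signalling offers an example: cells with disabled ORAI entry channels can go on producing calcium spikes, probably because an unmeasurably small inflow replenishes their internal reserves.

Here the plasmid is expressed without hormone, and luciferase probably accumulates throughout the wait. Calling this background B and the hormone's contribution S, the fold induction is 1 + S/B. As B rises, the ratio sinks towards one, and dividing each well by its starting value cannot restore it. She should expect bright wells with little induction, which could be mistaken for a poor promoter.

The qPCR result cannot be deduced from that argument, but these cells are known to stay responsive, and native transcripts can still rise about fivefold. The overnight rest therefore suits her RNA measurement while concealing most of the reporter's response. For the light assay, she should add 200 µM luciferin about 6 hours after transfection, take an hour of baseline readings, and give the hormone at 7 hours.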